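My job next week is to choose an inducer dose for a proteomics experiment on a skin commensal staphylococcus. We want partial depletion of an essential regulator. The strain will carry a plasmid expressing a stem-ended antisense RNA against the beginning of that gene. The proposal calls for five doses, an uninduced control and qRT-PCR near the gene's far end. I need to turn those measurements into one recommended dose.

The antisense and the amplicon sit at opposite ends of the gene. That bothers me. With such constructs against S. epidermidis yycF, signal can all but vanish where the antisense binds and barely budge downstream. If our strain behaves that way, I would keep raising the dose in pursuit of a response these primers miss.

I need a main assay spanning the edge of the target, with one primer within it and one fully outside. That also prevents exponential amplification of the construct. At every dose I will calculate 2^(−ΔΔCt) against the reference gene and uninduced control, sampling early and late because apparent knockdown can wane within hours.

Other groups do not all see the same pattern, so I will keep the far-end pair for comparison. I will also pool equal amounts of induced and uninduced RNA before making cDNA and run both assays on that. A pool well short of the linear average means interference, and I would then titrate by protein, as I would if both curves stayed flat.

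Even a clean drop does not tell me how much regulator remains. I will shortlist doses with the spanning assay and choose among them by protein level.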